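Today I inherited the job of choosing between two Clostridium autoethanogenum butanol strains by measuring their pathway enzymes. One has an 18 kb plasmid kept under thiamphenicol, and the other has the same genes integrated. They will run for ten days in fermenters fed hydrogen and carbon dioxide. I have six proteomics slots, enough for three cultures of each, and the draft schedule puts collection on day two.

Day two will probably catch them still growing, when they could look alike. By the plateau, the plasmid strain may have lost much of its pathway protein, even with thiamphenicol, and I would want that to count in my choice.

I'll therefore get pilot growth curves and spend all six slots on cultures just reaching stationary phase, with gas flowing and density not yet falling. That may mean different days for the two strains. Late abundance isn't a proven predictor, so I'll go with final butanol titers if they point the other way.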